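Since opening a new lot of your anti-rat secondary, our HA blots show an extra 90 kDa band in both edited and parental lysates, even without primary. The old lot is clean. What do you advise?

The new lot of secondary is the likely cause. The band appears without primary and in parental lysate, so it is unrelated to your HA tag or edit. Most likely this lot contains antibodies that cross-react with an endogenous protein.

Use the old lot for now and request a replacement from a different lot. Send us the product number, both lot numbers, your dilution and the no-primary images. If you haven't compared them side by side, run duplicate lanes, cut the membrane and probe each half with one lot alone, matching concentration and exposure. Check the vial labels, since a more concentrated stock can reveal weak cross-reactivity at your usual dilution.

If you need to use the new lot meanwhile, dilute it a further two- to fourfold in 5% milk in TBST, incubate for an hour at room temperature and wash three times for ten minutes. If the band persists, try preadsorbing the diluted antibody for an hour against a blocked spare membrane carrying parental lysate.

Should your target run near 90 kDa, switch to a highly cross-adsorbed anti-rat secondary or an HRP-conjugated anti-HA, which needs no secondary. Your existing blots remain interpretable if the HA band is well separated from the extra one and absent from the parental lane.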